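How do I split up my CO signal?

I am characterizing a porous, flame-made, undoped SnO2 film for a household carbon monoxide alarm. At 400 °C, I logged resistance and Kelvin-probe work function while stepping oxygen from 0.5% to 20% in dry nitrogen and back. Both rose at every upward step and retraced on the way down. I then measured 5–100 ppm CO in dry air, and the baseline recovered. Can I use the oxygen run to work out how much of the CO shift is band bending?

Yes, the standard calibration suits your film. The case to worry about is flame-made, undoped γ-WO3, where a dry oxygen sweep can give a non-monotonic relation between resistance and work function, perhaps because oxygen adsorbs as molecules. There, the analyte's own slope at fixed oxygen is the better guide. Your oxide is SnO2, which at this temperature adsorbs oxygen as ions and shows classical band bending, as your reversible rises suggest.

Fit ln R against φ for the oxygen steps, confirming the straight line as you would for any calibration. Its slope equals 1/(m_ref·kT), where kT is 58 meV at 400 °C. For each CO concentration, take clean dry air as the baseline and calculate the band-bending change as qΔVs = m_ref·kT·ln(R/R_air). The electron affinity change is the remainder, Δχ = Δφ − qΔVs.

This assumes an unchanged bulk, which is reasonable for dilute CO in air with full recovery. Carry the slope uncertainty and probe noise into your error bars, and report both contributions.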